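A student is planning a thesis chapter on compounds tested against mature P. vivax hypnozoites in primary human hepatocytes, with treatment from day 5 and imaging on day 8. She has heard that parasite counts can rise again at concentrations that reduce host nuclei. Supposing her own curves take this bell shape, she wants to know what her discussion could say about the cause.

The usual approach is to offer one plausible mechanism as the reason, but parasite and nuclei counts cannot establish it. Poisoned hepatocytes might fail to clear damaged parasites. The extra forms might instead be live parasites, with the compound working less well in injured cells, or they might be stained debris.

The chapter can state firmly that rebound often accompanies nuclei loss in this assay and occurs with unrelated compounds, noting that this knowledge comes from one imaging platform. It should offer all three explanations as possibilities. Uninfected wells given the top doses provide a useful check, because apparent parasites there point to an imaging artefact. Blank wells would not distinguish live parasites from uncleared dead ones.

The analysis is the same under every explanation. Wells with about 20% or greater nuclei loss are unresolved and call for a dilution series, whatever their parasite counts. Points showing both toxicity and rebound remain on the graph but are excluded from the fit. She should leave the cause open and rest her activity claims on reproducible inhibition at doses without nuclei loss.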